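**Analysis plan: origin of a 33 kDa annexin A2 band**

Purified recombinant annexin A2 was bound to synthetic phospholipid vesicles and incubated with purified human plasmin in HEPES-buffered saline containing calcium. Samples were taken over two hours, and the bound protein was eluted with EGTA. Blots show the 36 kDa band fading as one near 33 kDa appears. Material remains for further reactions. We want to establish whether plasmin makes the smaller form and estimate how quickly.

The decisive step is to compare the complete reaction with one lacking plasmin and one containing plasmin pretreated with α2-antiplasmin. If the fragment forms only with active plasmin, we will attribute it to plasmin.

That reading would be unsafe for endothelial cells cultured in serum. There, a chymotrypsin-like activity, probably supplied by the serum, can make most of the 33 kDa material, and plasmin makes a fragment of almost the same size. Keeping the protein intact then takes chymostatin together with α2-antiplasmin. Our reactions contain purified proteins and synthetic lipid in buffer, with neither serum nor cells to supply the second activity. The ordinary single-inhibitor design is therefore appropriate.

1. We will prepare the three reactions in triplicate from the same batches of protein and vesicles. For the inhibited reaction, we will preincubate plasmin with a molar excess of α2-antiplasmin.
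2. We will sample at 0, 15, 30, 60 and 120 minutes, stopping each aliquot with excess α2-antiplasmin so that cutting does not continue during handling.
3. We will pellet the vesicles and elute with EGTA, retaining the supernatants to check whether any protein detached during digestion.
4. We will resolve the 30–36 kDa region and probe with a C-terminal antibody, which detects both intact and N-terminally shortened protein. Untreated annexin A2 will mark full length, and a dilution series will establish the linear range.
5. We will calculate the intact fraction as the 36 kDa signal divided by the sum of that signal and all fragment signals, including any in the supernatant.
6. We will plot the natural logarithm of this fraction against time. If the plot is straight, its negative slope gives the apparent rate constant k, and the half-life is 0.693/k.

Provided both controls stay at 36 kDa, we will report the band as a plasmin product and give the rate, with its variation between replicates, at the plasmin concentration used.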